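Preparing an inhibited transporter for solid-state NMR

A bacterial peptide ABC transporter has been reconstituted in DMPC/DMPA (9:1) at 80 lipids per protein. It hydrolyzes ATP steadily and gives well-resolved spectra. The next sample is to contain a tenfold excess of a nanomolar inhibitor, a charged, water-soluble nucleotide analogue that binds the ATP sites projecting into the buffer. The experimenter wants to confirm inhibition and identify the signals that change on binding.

First consider how the compound reaches its site. A hydrophobic inhibitor that must travel through the bilayer can require tens of times more compound in DMPC/DMPA than in native-like lipids, possibly because it penetrates poorly. The evidence for this is narrow, but it justifies titrating such compounds in both mixtures.

This analogue binds directly from water. Any ATP site that substrate can reach from the buffer is also open to the inhibitor, so entry into the bilayer plays no part. Keep the present lipids and proceed with the planned excess.

1. Check the absolute concentrations. Count the nucleotide sites per transporter, and confirm that the inhibitor left free after filling them will be well above its dissociation constant.

2. Preincubate one portion of proteoliposomes with inhibitor and another with the same volume of buffer. Match the time, temperature, pH and magnesium concentration.

3. Measure initial ATPase rates, subtract a protein-free blank, and divide the inhibited rate by the control rate. Allow for competition with ATP. For simple competitive inhibition with little ligand depletion, IC50 = Ki × (1 + [ATP]/Km), where Ki is the inhibition constant and Km is the Michaelis constant for ATP.

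4. Prepare the NMR sample at the confirmed dose. If the vesicles are sealed, give the analogue access to inward-facing sites, for example through freeze-thaw cycles that the protein is known to tolerate. Keep it in the buffer during pelleting.

5. Record the spectrum alongside an identically handled, inhibitor-free reference from the same batch, and compare peak positions and intensities.

The differences can be read in the usual way, as direct contacts or conformational changes that accompany binding. Nothing in this experiment calls for a second lipid mixture.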